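In an MRI scan of brain blood flow, cerebrospinal fluid can give about a tenth as much signal as grey matter. The standard calculation sets that contribution to nothing, so it is mostly added to the neighbouring tissue, whose flow comes out too high. Giving the fluid its own term lets the fit separate them.

The general point is that excluding something from a model leaves it in the data, where other terms collect it.

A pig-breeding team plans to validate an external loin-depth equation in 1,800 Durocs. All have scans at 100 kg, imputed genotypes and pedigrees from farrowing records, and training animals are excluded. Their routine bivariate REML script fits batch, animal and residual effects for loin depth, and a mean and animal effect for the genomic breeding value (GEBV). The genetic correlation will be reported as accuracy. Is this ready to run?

One of the two traits is allowed no unexplained variation, so any that exists will be misallocated. Match the parts:

- The missing fluid term is the missing GEBV residual.
- The fluid's signal is noise from imputation or misrecorded parentage.
- The overstated flow is the GEBV's genetic variance, whose inflation should make the equation look too weak.

With two traits there is an extra omission, the residual covariance. If it is positive, leaving it out should flatter the equation.

In cattle, GEBV heritability can come out near 0.4, probably partly from such noise. That is grounds for suspicion in pigs, so the script needs a check first. Fit the GEBV alone with a residual, and see whether heritability falls below one. Then add that residual to the joint model, starting at 5% or more of GEBV variance, and estimate its covariance with the loin-depth residual. Return to the routine script only if the GEBV residual converges to zero.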